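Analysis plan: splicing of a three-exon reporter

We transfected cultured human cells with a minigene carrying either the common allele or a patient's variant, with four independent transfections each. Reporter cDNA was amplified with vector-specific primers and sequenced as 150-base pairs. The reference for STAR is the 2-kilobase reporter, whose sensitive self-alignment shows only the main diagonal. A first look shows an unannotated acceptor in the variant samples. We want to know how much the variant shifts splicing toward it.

Count the reads supporting each competing junction and compare their proportions between alleles, treating each transfection as one replicate. This measurement answers the question, and the junctions can go into it after ordinary quality checks.

An additional screen is needed when a reference contains similar sequences close together. STAR can then split a slightly mismatched, unspliced read between two copies and report a false intron, sometimes with a canonical motif and support in every replicate. In whole-transcriptome work, such junctions are identified by the similarity of their flanks and their genomic copy number. Here the self-alignment shows that no part of the reporter resembles another, and the primers restrict the reads to that reporter. There is no second copy to jump to, so the usual procedure applies.

1. Trim adapters and low-quality ends, and confirm that read pairs carry the expected primers.
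2. Align all eight samples with identical settings in two-pass mode, supplying the same junction set to every sample in the second pass.
3. Retain uniquely aligned junction reads with adequate overhangs, for example at least 12 bases on each side. Inspect the new acceptor's motif and nearby mismatches in a genome browser.
4. For each transfection, divide the fragments using the new acceptor by all fragments spliced from the same donor. Count overlapping mates once, and report exon skipping as its own category.
5. Compare alleles with a beta-binomial model, reporting the difference in usage and its confidence interval. Deep sequencing does not increase the number of independent replicates.
6. Check product sizes on a gel and confirm the new boundary by Sanger sequencing.

A consistent increase will be read as an effect of the variant on reporter splicing. Because PCR can favor shorter products, the proportions will be described as approximate.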